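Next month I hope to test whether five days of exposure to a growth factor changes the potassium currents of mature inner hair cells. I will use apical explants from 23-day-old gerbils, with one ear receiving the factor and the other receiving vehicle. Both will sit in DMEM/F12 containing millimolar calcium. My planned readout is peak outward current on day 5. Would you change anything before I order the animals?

I would change the medium and the readout. By about day 5 in millimolar calcium, these cells lose fast BK current, because that calcium suppresses the resting transducer current that helps maintain it. A large slow current persists, so peak current hides the loss. Your paired comparison would be valid, but it would describe regressing cells.

Buffer both groups to about 40 µM calcium. That takes 2.2 mM HEDTA in DMEM/F12 with 10 mM HEPES and 2% or 7% serum. BK then lasts longer, although permanent retention is not established. Watch attachment, which low calcium may weaken.

Add acute tissue and untreated day-5 cultures in ordinary medium. In every group, measure current near −25 mV at 1.0 ms to isolate BK. Also apply hyperpolarising steps from −64 mV, since there is limited evidence that the immature inward rectifier I_K1 can return, and low calcium is not known to prevent it.

Interpret the factor's effect as one on mature cells only if the low-calcium vehicle group resembles acute tissue. If it does not, shorten the exposure.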